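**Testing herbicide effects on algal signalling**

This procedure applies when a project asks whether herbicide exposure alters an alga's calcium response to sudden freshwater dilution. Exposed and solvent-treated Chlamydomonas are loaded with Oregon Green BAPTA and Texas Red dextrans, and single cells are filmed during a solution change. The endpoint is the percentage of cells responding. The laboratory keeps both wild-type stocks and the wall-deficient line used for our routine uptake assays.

1. Choose walled cells. Wall-deficient lines may respond strongly to salt yet stay silent on dilution, leaving no signal for a herbicide to reduce.
2. Pilot your stock untreated, because evidence on strain differences is limited. Expect half or more to respond.
3. Change rapidly to deionized water containing 50 µM CaCl₂, because mild dilution fails to trigger spikes.
4. Score green/red ratios exceeding baseline by 3% for at least two consecutive frames. Typical spikes reach about 6%, so a 10% rule loses most.
5. Score unstimulated cells identically to estimate false positives.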